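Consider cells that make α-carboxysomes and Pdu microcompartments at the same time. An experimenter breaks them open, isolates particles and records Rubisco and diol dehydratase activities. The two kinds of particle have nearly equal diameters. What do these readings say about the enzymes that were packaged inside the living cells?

Let C and P be an enzyme's total activity in carboxysomes and Pdu compartments. A procedure recovers fractions r and s of these in active form, plus carry-over b. The measured activity is therefore

A = rC + sP + b.

Treating one preparation as representative assumes that r and s are about equal. Diameter does not ensure this, since particles must also survive lysis, buffers and fractionation. In practice, s can be near zero for the carboxysome procedure, and r near zero for the Pdu procedure. When s vanishes, A is the same whatever P is, so a blank dehydratase assay says nothing about its packaging in Pdu compartments.

Two unknowns require two independent measurements. Hence, split the culture before lysis, perform both the standard sonication and sucrose-gradient carboxysome purification and the standard detergent and pelleting Pdu purification, and measure each enzyme in each. Change neither protocol, because what controls r and s is unknown.

Single-operon strains processed both ways, with lysates and discards assayed, approximate r, s and b. That check matters because the evidence covers one host. Particles with both cargoes could escape both procedures, so also image intact cells in two colours.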